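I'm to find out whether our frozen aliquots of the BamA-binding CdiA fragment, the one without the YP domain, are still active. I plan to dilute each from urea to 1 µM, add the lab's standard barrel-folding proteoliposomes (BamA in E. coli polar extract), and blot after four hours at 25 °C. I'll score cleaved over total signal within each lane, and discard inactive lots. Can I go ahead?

Uneven loading won't matter, since each score is a ratio within one lane.

What bothers me is that "standard" means standard for something else. A test reagent proven in one role may be inert in another, and its failure then gets charged to the sample. These vesicles let BamA fold barrels, but CdiA probably has to insert without that help, and it doesn't detectably cleave in extract. Every lot would fail, and I'd throw out good protein.

Folding competence doesn't make a membrane fit for BamA's receptor role, so I need a new batch. Saturated C10 to C14 PCs support cleavage, and I'll take the best, DMPC, at about 600 lipids per BamA. I'll use 2.5 µM BamA at a steady 25 °C, with an empty-liposome tube for each lot. Background is only about a tenth, so a healthy lot should stand out at over 70%.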